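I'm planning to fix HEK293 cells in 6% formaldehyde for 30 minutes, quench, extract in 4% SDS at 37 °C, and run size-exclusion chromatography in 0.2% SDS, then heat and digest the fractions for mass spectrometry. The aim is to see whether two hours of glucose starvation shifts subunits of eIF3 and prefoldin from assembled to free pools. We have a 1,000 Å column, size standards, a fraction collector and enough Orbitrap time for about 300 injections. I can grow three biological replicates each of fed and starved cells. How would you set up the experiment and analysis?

For a real shift to appear, assembled subunits must be crosslinked, extracted and resolved from their monomers. Heavy fixation could leave some material insoluble, but 4% SDS with sonication should recover much of it, and 37 °C is mild enough to preserve most crosslinks. Resolution should be comfortable for eIF3, at roughly 800 kDa. Prefoldin, near 100 kDa, is a closer call on a 1,000 Å column, but its subunits are only about 14 to 23 kDa, so closely spaced fractions should distinguish the pools.

Incomplete crosslinking will make some assembled protein run as free. That prevents you from measuring absolute assembly, but with identical fixation it should affect both conditions similarly. Changes in abundance are also unlikely to mislead you, since two hours is short and each protein can be normalized to its own total. Starvation may release intact eIF3 from ribosomes, but the profiles should distinguish this from disassembly, because the subunits would move together and remain well above monomer size.

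I would go ahead as planned. Process the cultures as three fed and starved pairs, and collect 40 fractions per sample from the void through the smallest monomers. That takes 240 injections, leaving about 60 for unfractionated inputs, quality controls and reruns. After heating, SDS removal and digestion, inject matching fed and starved fractions together in random order. Define very large, assembled and free windows from the pooled profiles, using the standards as a rough guide. For each subunit, compare the log ratio of free to total complexed signal across pairs with a moderated test and false discovery correction. Report consistent changes as shifts in the apparent free pool, with confidence intervals, since three replicates may miss small effects.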